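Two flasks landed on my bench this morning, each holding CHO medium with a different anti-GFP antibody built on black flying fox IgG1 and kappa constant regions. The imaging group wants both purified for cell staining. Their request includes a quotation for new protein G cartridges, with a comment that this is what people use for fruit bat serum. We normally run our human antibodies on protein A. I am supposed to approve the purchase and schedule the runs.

I should run both on our protein A and hold the purchase. These constructs are black flying fox IgG1, a subclass that purifies on either resin. The comment describes serum, whose preference need not carry over to one cloned Fc, perhaps because serum mixes subclasses. Had this been an unfamiliar Fc, I would first have compared its CH2–CH3 contact residues for both resins with those of human IgG1.

I will clarify each harvest and keep the load under capacity. My wash will be 25 mM Tris, 25 mM NaCl, pH 7.4, and my elution buffer will be 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Quick neutralisation and exchange into PBS will follow.

Few variable regions have been tried on this backbone, and I cannot assume matching yields, so I will check each antibody's heavy chain in the input, unbound and eluted fractions. Light chain alone coming through would not worry me. I will sign for the cartridges only if plenty of whole antibody fails to stick.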